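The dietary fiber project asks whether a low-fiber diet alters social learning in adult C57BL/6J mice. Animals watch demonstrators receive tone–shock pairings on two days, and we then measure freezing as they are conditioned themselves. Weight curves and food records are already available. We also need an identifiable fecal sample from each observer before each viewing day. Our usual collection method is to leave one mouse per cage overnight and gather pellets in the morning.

Keep observers with their familiar cagemates on both nights, and collect pellets during a few minutes in a clean container. Overnight collection would impose much the same isolation that weakens later fear acquisition in C57BL/6J observers, whatever it adds to their social interest. Applying it to both diets could still shrink the learning we want to compare.

1. Establish compatible same-sex groups of about four, separate from demonstrators, two to four weeks ahead. This makes companions familiar.
2. Change cages 24 hours before starting, with membership intact. Sample all animals in the same brief way so that handling is matched.
3. Place each observer in the chamber for five minutes with one unsignaled shock (0.5 mA, two seconds). The benefit of watching is established only with this priming in this procedure.
4. Present two demonstrators receiving ten shock-terminated, 30-second tones, one every 120 seconds. Park waiting cages outside the room, because overheard distress calls can teach fear.
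5. Return observers to their own groups until the next day's repeat session. Nobody knows which night alone does the harm, so protect both.
6. After the second session, allow about 15 minutes alone in a clean cage, then run five tones followed by five pairings. This tests fear from watching before direct learning begins.
7. Record percent freezing as 100 × immobile seconds / 30 for tones, or / 28 for the preshock part of pairings. Analyze trials 1–6 apart from 7–10, since only the latter follow a directly experienced pairing.
8. Give each diet identically housed and primed tone-only and unpaired demonstration controls, which reveal baseline conditioning and nonassociative freezing. Choose the shock level in a pilot, because a ceiling conceals differences.

This housing rule is extrapolated from limited work on young mice in mixed-sex, mixed-strain cages. To confirm it in our adults, vary housing and observation factorially and examine their interaction.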